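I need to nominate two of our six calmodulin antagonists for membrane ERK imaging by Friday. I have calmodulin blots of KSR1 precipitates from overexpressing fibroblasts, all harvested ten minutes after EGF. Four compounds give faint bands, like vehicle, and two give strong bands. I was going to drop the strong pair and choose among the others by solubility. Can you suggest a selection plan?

Keep that pair, because they may be your active compounds. EGF itself strips calmodulin from KSR1, so a faint band resembling vehicle is no evidence of inhibition. An antagonist can prevent the stripping, as CGS9343B does, and the retained complex can survive the pull-down.

1. Confirm the loss with EGF alone at 0, 1, 5 and 10 minutes, keeping 1 mM calcium in the buffers.
2. Rerun vehicle and each candidate in both resting and stimulated cells, on three separate occasions.
3. Express calmodulin per unit of recovered KSR1, taking resting vehicle as 1.
4. Rank by the stimulated value minus the resting value. With vehicle near −1, favor compounds near 0 whose resting value remains near 1.
5. Exclude any that impair viability, protein abundance, resting MEK or ERK binding, or receptor activation.

Treat Friday's choice as provisional. Image both membrane and cytoplasm, since retention may accompany reduced ERK activation only at the membrane. That link has thin support and may not hold at normal KSR1 levels, so include cells without overexpression.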